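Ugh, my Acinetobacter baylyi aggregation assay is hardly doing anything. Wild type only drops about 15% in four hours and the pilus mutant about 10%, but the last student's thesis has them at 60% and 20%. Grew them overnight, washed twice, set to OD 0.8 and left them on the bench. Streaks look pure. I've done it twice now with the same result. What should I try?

My best bet is the washing, since spinning and resuspending can shear pili, and cells in buffer may not replace them. Your wild type is behaving much like the mutant, which fits. I'd consider these causes, in order:

1. Handling or buffer is preventing clumping. Try unwashed culture, diluted in its own spent medium. If you must wash, spin once at about 2,000 g and resuspend gently without vortexing.
2. The cells are at the wrong stage. Piliation changes with growth phase, so try a late exponential culture, and match the thesis's medium and temperature.
3. You're losing or disturbing the aggregates. Check for clumps left behind in the overnight tube, and sample just below the surface without mixing. Match the student's tube and volume too, because settling distance matters.

You can separate these in an afternoon. Set up both strains as overnight and exponential cultures, each washed and unwashed, and read at zero, two and four hours. Include a parallel tube to vortex at the end, and calculate settling against that, because growth in medium can hide the drop. Under the microscope, clumps with little OD change point to the measurement.

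If nothing aggregates, revive the student's original stock and compare natural transformation with yours, which checks for working pili. Their notebook may also have steps the thesis omits.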